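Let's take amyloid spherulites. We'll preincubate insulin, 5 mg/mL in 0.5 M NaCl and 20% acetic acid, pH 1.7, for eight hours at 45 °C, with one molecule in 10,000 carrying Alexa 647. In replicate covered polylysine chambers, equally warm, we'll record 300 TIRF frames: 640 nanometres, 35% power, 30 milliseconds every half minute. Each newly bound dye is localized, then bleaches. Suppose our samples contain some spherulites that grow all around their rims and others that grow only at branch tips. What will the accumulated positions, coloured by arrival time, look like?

If these maps misled you despite agreeing chambers, I would first suspect the assumption that first detection means incorporation. Dyes surviving several exposures would paint old material in late colours. Given the bleaching you describe, though, a few frames of persistence would blur timing by only a minute or two in a 150-minute recording. Free label, at about 86 nM, adds haze, but diffuses too far in 30 milliseconds to form sharp spots.

The other shared blind spot is depth. TIRF sees roughly the lowest 100–200 nm, so a branch growing upwards will seem to stop, and one reaching down may appear detached. That limits individual growth rates, but turning a continuous rim into persistent branches would require very uneven surface contact, which is unlikely to be typical on polylysine.

You should therefore see two distinct patterns. Rim growers will give roughly circular, speckled bands like tree rings, with early colours inside and late colours outside. Tip growers will give branching tracks or lobes, each running from early at its base to late at its tips, with dark gaps between them. Cores formed during preincubation will carry the earliest colour or look empty once bleached. Both patterns represent growth near the glass.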